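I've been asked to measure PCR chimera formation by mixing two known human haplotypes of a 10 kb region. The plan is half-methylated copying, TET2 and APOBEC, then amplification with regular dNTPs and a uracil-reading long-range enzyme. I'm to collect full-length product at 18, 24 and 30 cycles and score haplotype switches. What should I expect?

Stalling at uracil is the obvious fear, but this enzyme reads through it. What remains is that every time point requires complete copies of a long, extensively altered sequence. Such sequences can amplify very badly under normal conditions, even with a suitable enzyme, and there is no established explanation.

So I may get three nearly blank lanes and nothing to score. Pushing on to more cycles would encourage the very chimeras I'm measuring, and could make the method look worse than it is.

The known fix is to carry 5-methyl-dCTP over from the marking step into the PCR that follows conversion. It can make these templates amplify efficiently without changing their patterns, though the evidence is from one locus and I can't predict the gain. I'll confirm that the enzyme incorporates it, then use 100 µM with 100 µM dCTP and 200 µM of each remaining nucleotide, keeping a regular-dNTP control at all three cycle numbers.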